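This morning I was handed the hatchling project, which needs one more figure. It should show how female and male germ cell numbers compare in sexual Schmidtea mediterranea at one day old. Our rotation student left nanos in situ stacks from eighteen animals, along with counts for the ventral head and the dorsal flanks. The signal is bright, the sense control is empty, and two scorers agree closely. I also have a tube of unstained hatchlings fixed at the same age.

I am tempted to plot the counts as they stand, but their quality only tells me that nanos was detected reliably. It does not tell me which cells express it. In the ventral head, I should expect only about two in five nanos-positive cells to have piwi-1, which germ cells express. The others are probably somatic. On the dorsal flanks, essentially all have it. My female bar would therefore be about two and a half times too tall beside a correct male bar, which would spoil the comparison.

So my first job is to stain the spare tube for nanos and piwi-1 in distinct channels, plus DAPI. I need nanos to tell germ cells from neoblasts, which also have piwi-1. Would klf4l be a shortcut? It would not, since it labels only a little over half of the female germ cells. Accepting either klf4l or nanos would just return the original count.

Next I will take confocal stacks and score the two regions separately, ignoring the eyes. Before excluding anything, I want to see piwi-1 in virtually every dorsolateral nanos-positive cell, and clear neoblasts as deep as I am scoring. Otherwise a negative cell might just be poorly stained.

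I will then call each channel on its own, slice by slice, and accept a cell only if both signals ring one nucleus. A projection could lay a neoblast over a somatic cell and fool me. The figure will show double-positive cells per animal, with nanos-only cells listed apart. I won't call those neurons, as that idea rests only on their position.

Finally, I can salvage the student's numbers by multiplying each regional count by my measured double-positive fraction, with uncertainty calculated across animals. The fallback is 0.4 for female and 1.0 for male counts, labeled as estimates. Support for those values is thin, so I will check them against my stain and keep them to this age and strain.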